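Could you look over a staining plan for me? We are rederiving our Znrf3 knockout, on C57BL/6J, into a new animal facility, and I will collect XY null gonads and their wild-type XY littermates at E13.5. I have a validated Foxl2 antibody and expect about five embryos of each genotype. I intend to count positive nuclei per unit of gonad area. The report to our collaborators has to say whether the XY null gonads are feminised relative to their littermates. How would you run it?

The deciding detail is that your report asks whether the gonads are feminised. Foxl2 staining against matched XY controls answers that, so your plan can go ahead.

Extra work is needed in this mutant when Foxl2-positive cells are presented as a number of granulosa cells. Its supporting-like cells, which express Pax8, are greatly expanded and have more Foxl2 than in a normal testis, so they can inflate such a number. However, raised Foxl2 in those cells is itself feminisation. Whichever of the two cell types a stained nucleus belongs to, it is valid evidence for your question, and adding Pax8 would not change your answer.

I would run it as follows.

1. Genotype every embryo for Znrf3 and for the Y chromosome. Appearance is a poor guide to chromosomal sex in a line that undergoes sex reversal.
2. Confirm developmental stage, for example by limb morphology, and pair each null with a wild-type XY embryo of the same stage.
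3. Fix and section all the gonads alike, sampling at regular intervals so that both the poles and the centre are represented.
4. Stain both genotypes in one batch. Include a C57BL/6J XX gonad of the same stage as a positive control, and a section without primary antibody to show background.
5. Image with fixed settings, and choose a single threshold for a positive nucleus before revealing the genotypes.
6. Divide the number of positive nuclei by the gonad area examined, and calculate one value per embryo. Compare the genotypes using embryos as the replicates.
7. Label the graph "Foxl2-positive cells per unit area" and show representative sections beside it.

If the nulls have clearly more Foxl2-positive cells than their XY littermates, tell your collaborators that the gonads are feminised.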